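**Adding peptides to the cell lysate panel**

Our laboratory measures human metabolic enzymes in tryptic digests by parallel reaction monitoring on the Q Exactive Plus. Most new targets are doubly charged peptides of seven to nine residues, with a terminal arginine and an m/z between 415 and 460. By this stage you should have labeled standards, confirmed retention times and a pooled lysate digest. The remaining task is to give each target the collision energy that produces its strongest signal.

1. Switch to direct collision energy (CE) and make the first injection at 10, the instrument minimum. Such targets usually respond best at 10-12. The customary normalized collision energy (NCE) of 27 corresponds to about 20-22 here, so bracketing it misses the useful region, probably because excess energy breaks up the fragments you want.

2. Raise CE by 2 with each injection, stopping once signal has clearly dropped. Do this for every target, since the starting range has limited support and some peptides prefer more energy.

3. Graph the areas of the ten or so largest fragments and their total. Do not wait for a bell-shaped curve. If signal falls from the first point, write "maximum at instrument limit," because the real optimum may be below 10.

4. Inspect the fragments in pooled lysate, where the largest often suffer interference. Take a clean one as quantifier and set CE from its own curve, leaving enough qualifier signal to check ion ratios.

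5. Inject the chosen settings and NCE 27 three times each, so that you can distinguish a gain from injection scatter.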